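Trimming the last residue from a protein's tail is meant to reveal how much it contributes to gripping the adaptor 14-3-3. However, that residue also helps the tail acquire the phosphate that binding requires. Cell assays combine both defects and exaggerate the drop in affinity. One part can serve two processes.

**Exercise**

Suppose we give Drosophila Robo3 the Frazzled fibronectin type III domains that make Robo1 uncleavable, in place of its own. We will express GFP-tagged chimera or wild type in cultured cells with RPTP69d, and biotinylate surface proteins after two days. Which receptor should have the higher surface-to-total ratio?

**Solution**

Whole domains are being exchanged to prevent one cut, so other processes that rely on them may suffer. Just as the tail needs its kinase, Robo3 gets help from RPTP69d, which raises its surface level. Losing that help would lower the ratio and falsely suggest that shedding promotes surface display.

Expect wild type to be higher. Although no analogy could tell you this, in cultured cells the chimera loses detectable RPTP69d binding and is cleaved as usual. To study shedding, map Robo3's own cut and make small substitutions around it. Keep only variants with clearly reduced cleavage, intact Slit and RPTP69d binding, and a normal surface increase when RPTP69d is added.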